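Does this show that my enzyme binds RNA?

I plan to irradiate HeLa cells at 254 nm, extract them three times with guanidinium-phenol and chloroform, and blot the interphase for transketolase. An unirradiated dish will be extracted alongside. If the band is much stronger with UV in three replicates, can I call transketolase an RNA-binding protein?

Best answer: No. Some proteins, even β-tubulin, rise with UV while carrying no detectable RNA. You need an RNase-dependent gel shift.

Precipitate the interphase with lithium chloride and isopropanol, mixing slowly, then deplete DNA and precipitate again. Incubate equal aliquots with and without RNase for two hours at 37 °C, and blot beside unirradiated material and input. Attached RNA slows migration, so digestion returns a binder to its normal mass.

If that band clearly strengthens, only in irradiated material, report binding. Otherwise, treat transketolase as unproven and try an independent in-cell assay.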